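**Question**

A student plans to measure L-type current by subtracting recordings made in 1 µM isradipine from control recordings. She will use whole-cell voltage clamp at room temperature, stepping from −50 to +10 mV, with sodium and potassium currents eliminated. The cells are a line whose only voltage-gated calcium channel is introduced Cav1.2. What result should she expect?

**Model answer**

Subtraction with one blocker goes wrong when the drug also acts on another contributor to the signal. Thus an inhibitor of bacterial sulfide production can raise output, probably by also inhibiting enzymes that consume sulfide.

In mouse renal pelvis, isradipine's abolition of calcium waves may include T-type block, and their survival in nicardipine may reflect Cav1.3. Several dihydropyridines must be compared there, across concentrations and beside a T-type blocker.

These cells, however, have neither T-type channels to inflate the difference nor Cav1.3 to resist the drug. Cav1.2 is highly sensitive, so she should expect nearly complete block. She can apply 1 µM isradipine, wait for a steady response, subtract the traces and report the difference as L-type current.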